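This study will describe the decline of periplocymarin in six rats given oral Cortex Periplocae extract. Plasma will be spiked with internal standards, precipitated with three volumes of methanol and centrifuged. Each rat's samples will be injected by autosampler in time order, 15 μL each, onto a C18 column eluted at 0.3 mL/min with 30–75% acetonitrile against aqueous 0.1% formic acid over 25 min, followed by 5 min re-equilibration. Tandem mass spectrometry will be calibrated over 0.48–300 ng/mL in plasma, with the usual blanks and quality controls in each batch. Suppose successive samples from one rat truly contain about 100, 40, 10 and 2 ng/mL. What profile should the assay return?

Your detector responds to ions with the chosen precursor and product masses at periplocymarin's retention time, whichever sample they came from. Since you inject in time order, residue from one injection could inflate the next and flatten the decline. The steps here are only 2.5-fold, fourfold and fivefold, though. Even 1% carryover, which would be poor for a washed autosampler, would give about 41, 10.4 and 2.1 ng/mL for the last three samples. Raising the final value by 15% would take roughly 3% carryover. At that level, a blank following your top calibrator would read about 9 ng/mL, nearly twenty times the quantification limit, so you could hardly miss it.

The extract also supplies periplocin, which is periplocymarin with an extra glucose and could lose that sugar in the ion source to mimic it. That requires the two to elute together. The glucose makes periplocin appreciably more polar, so on this long C18 gradient it should emerge earlier, as a periplocin standard would confirm. If periplocymarin were absent, you would see baseline at its retention time, perhaps with a separate earlier peak, and no convincing declining series.

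Signal could also be hidden by phospholipids, which survive methanol precipitation and may not clear fully at 75% acetonitrile. Your plasma calibrators experience similar suppression, and substantial drift should show in the QCs. This might add modest scatter, but it is very unlikely to disguise a fiftyfold fall.

You should get approximately 100, 40, 10 and 2 ng/mL, in that order, each within ordinary assay error of roughly 15%. All four lie inside the calibrated range, with the lowest about four times the quantification limit, so the assay should follow the true decline without an artificial tail or plateau.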